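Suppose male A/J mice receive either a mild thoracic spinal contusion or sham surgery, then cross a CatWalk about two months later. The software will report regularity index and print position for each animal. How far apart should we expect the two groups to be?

Expect little separation, despite a lasting deficit. An injured mouse's score combines its baseline gait with whatever injury adds, so detection depends on injured minus sham. A/J shams already score poorly, which probably masks the change in print position and possibly in regularity.

The same footfalls also show which paws are down at each moment. Total the time on both forepaws or both hindpaws alone (girdle support), and separately on all four. Injury changes both. Therefore, check the sham baseline, compare both support measures with A/J shams, adjust for speed, and interpret alongside Basso Mouse Scale scores.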